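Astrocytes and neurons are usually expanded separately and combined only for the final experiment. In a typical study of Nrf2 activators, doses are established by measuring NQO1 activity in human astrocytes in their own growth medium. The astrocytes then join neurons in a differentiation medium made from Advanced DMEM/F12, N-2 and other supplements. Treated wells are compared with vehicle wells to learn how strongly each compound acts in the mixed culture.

The move into Advanced DMEM/F12 is what would catch an experienced eye. Medium made from this base can raise resting Nrf2 activity so far that Keap1-directed activators give about 1-fold over vehicle, or slightly less. Because the controls rise too, normalization conceals the cause.

Two ratios reveal it. The baseline shift, B, is vehicle activity in a test medium divided by vehicle activity in growth medium. Induction, F, is treated divided by vehicle within one medium. Under a fixed ceiling, the original F shrinks by a factor of B, so a tripled baseline would erase a threefold response.

Measure both in astrocytes alone, using growth medium, the differentiation medium and Neurobasal/B-27, with about 30 hours of vehicle or 40 µM dimethyl fumarate. Check any rise with Nrf2 and control siRNAs, since NQO1 has other regulators.

If induction disappears, switch bases before stripping supplements or adding wells. The responsible ingredient is unknown, but neurons, cAMP and GDNF are not required. Select for B near 1 and intact F. The evidence is narrow, so confirm differentiation and induction in your own co-cultures.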